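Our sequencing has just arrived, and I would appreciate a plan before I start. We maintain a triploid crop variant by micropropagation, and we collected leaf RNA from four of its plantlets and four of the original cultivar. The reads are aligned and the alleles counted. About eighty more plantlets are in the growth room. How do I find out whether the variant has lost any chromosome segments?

You might start by keeping only losses seen in all four plantlets, but save that rule for point markers. Micropropagated plants can be chimeras or harbor different deletions, so one exception could eliminate your most prevalent event. Scan each plantlet on its own against sites consistently heterozygous in the cultivar. Record every stretch of adjacent genes with missing or depleted alleles, however few plantlets show it. Then test those stretches in DNA from dozens of your spare plants, sampling roots, stems and leaves beside cultivar controls, and measure copy number by digital PCR.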